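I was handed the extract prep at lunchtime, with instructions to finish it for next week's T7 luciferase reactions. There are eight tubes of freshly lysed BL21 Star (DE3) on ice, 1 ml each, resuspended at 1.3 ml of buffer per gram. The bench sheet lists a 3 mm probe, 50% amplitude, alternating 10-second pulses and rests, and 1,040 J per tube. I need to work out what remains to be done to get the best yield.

My instinct is to spin and freeze, because this strain normally needs no run-off, the warm incubation after clarification. Before relying on that, I should check how hard these cells were lysed.

The dose is 1,040 J divided by 1 ml. For these settings, the optimum is near 540 J/ml, so I have almost double. At the optimum I would freeze directly, but up here the extract loses activity and run-off becomes useful. Perhaps it clears out nucleic acids and debris released by harsh lysis, though that is only a guess.

I will therefore bring DTT to 3 mM, spin for 10 minutes at 12,000 × g and 4°C, and pool the supernatants. A small sample gets frozen immediately. The rest spends an hour at 37°C and is spun again before I flash-freeze the supernatant.

I cannot count on full recovery. I will run both versions in triplicate at 30°C for 20 hours and divide treated by untreated soluble luciferase yield, expecting a ratio above one. I will also write the dose on the box, since my decision rests on it.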